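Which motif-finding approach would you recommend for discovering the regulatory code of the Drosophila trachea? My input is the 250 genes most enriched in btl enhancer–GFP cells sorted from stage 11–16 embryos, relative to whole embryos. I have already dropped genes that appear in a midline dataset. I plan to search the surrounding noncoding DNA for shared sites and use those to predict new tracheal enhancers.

Ordinarily you would search the top genes directly, but yours probably represent several tissues. A btl reporter also labels endoderm, amnioserosa and lateral ectoderm, so even after midline filtering you could discover their motifs and call them tracheal.

Rebuild the input first. Keep genes whose tracheal expression is confirmed by in situ annotations or staining, and search those against genes from the other labelled tissues. Constructs may differ, so image yours throughout the embryo at high gain. If too few genes survive, sort again with a validated, more specific label.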